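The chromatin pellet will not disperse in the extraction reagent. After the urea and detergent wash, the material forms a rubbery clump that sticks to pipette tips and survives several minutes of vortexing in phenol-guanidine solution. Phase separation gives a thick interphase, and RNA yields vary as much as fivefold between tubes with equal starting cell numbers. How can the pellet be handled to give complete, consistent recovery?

Disperse the pellet in a little aqueous buffer before the phenol reagent goes in. The clump is long genomic DNA, which seals itself on contact with the reagent and traps a variable share of the RNA.

For chromatin from up to about five million cells, rinse off the urea buffer with cold PBS containing 1 mM EDTA, then loosen the wet pellet in 50 to 100 µL of the same by flicking. Add 1 mL of reagent and shake at 50 to 55 °C for 10 minutes. Once it has cooled, pass it about ten times through a 21-gauge needle, then a 25-gauge, using a locking syringe in the fume hood. Continue until there are no translucent lumps and the liquid falls in separate drops.

If it remains stringy, the tube is probably overloaded, so double the reagent. Overpacking also makes pellets stubborn, so use the shortest spin that collects the chromatin. Keep the intact pellet in its original tube and away from tips, since a fragment lost on plastic can account for much of your variation.

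Add 200 µL of chloroform per mL of reagent and spin at 12,000 g for 15 minutes at 4 °C. Take the same aqueous volume from every tube, staying clear of the interphase. Phase separation gel tubes make this easier. Precipitate with glycogen and treat the RNA with DNase, because shearing increases DNA carryover.

If the pellet still resists, digest it before extraction with 10 to 20 units of RNase-free DNase I in 100 µL of its buffer, plus RNase inhibitor, for 10 to 15 minutes at 37 °C. Omit EDTA from the preceding rinse. This is the fallback because it risks some RNA degradation.

Try the procedure first on three equal aliquots of one nuclear preparation, split before the urea step. You should see a thinner interphase and yields within roughly 20 to 30% of each other.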